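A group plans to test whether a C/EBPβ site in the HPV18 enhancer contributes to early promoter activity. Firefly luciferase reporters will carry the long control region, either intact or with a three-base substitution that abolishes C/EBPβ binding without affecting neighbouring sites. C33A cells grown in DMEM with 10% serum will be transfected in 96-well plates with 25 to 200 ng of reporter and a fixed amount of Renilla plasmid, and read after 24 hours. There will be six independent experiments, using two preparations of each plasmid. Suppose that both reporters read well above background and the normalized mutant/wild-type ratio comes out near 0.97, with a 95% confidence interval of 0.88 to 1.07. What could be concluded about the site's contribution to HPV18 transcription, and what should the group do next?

We would have a fairly precise null result, with the interval allowing a loss of up to 12% or a gain of up to 7%. Six experiments and two preparations of each plasmid make noise or bad DNA unlikely explanations, both signals clear background, and the substitution does abolish binding.

Could we be saturating something? Abundant plasmid might dilute a scarce factor, but the doses span 200/25, or eightfold. If the ratio stays near one at the lowest dose, that becomes less likely, and we can check it in the existing data.

The harder question is whether the wild-type site was occupied at all. Destroying a site only matters if active protein is there to bind it, and nothing stated establishes that. C33A is an HPV-negative carcinoma line, convenient to transfect but potentially short of active C/EBPβ, whose abundance and isoform balance vary with cell type and keratinocyte differentiation. A strong signal doesn't reassure us, because other factors can drive this control region. An unused site and a dispensable one would both give 0.97, as might a site whose role is redundant, so further C33A replicates wouldn't separate them.

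We can therefore conclude only that the site contributes little net activity to this reporter in C33A cells under these conditions. Its contribution to HPV18 transcription in the natural host cell remains open.

Next, we should repeat the comparison in primary keratinocytes, undifferentiated and differentiated, with C33A alongside. We should blot nuclear extracts for C/EBPβ isoforms and include a known C/EBP-responsive reporter with its site-mutant partner to show that the factor is active. We can reasonably suspect that C33A will prove a weak host for this test, though we can't confidently predict the keratinocyte result. A difference there would reveal a context-dependent role, while another null with demonstrably active C/EBPβ would be much stronger evidence of dispensability.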